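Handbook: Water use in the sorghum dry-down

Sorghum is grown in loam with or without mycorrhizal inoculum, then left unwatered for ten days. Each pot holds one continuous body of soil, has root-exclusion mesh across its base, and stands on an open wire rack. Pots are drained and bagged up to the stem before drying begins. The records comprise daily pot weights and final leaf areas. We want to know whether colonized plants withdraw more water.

Drying loam can lose hydraulic contact with mesh, stranding water beyond it in controls and exaggerating the fungal benefit. That calls for fungus-free baselines with and without mesh whenever water must cross it to reach roots. Here no soil lies beyond the mesh, so the ordinary comparison holds.

1. Subtract each final weight from the starting weight, because each gram lost represents about one milliliter transpired.
2. Compare treatment means with a confidence interval, since pots are the replicates.
3. Report leaf area alongside, because larger plants generally use more water.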